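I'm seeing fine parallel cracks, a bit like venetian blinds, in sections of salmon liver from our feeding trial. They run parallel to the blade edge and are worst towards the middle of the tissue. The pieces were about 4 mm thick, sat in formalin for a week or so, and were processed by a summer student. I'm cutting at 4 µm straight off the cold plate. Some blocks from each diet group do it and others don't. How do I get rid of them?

This is chatter, most likely from overdehydrated, brittle liver. Face each block, soak it on wet ice for 10 to 20 minutes, blot it and cut slowly with a fresh blade. The cold plate chills without restoring moisture, and very cold blocks chatter more. Keep the first good sections, since the soak only penetrates a little way. Stubborn blocks may respond to a minute on warm, wet gauze before the ice.

If soaking helps, you have your cause. Ask the student whether the bad blocks shared a run or waited in absolute ethanol, xylene or hot wax. A week in formalin is fine.

If it doesn't, cut a good block at the same settings. Should that chatter too, tighten the blade and cassette clamps, clean off trapped wax and check the clearance angle, usually about 5 degrees. Then inspect the bad blocks: a soft, sunken or solvent-scented centre means underprocessing, which is possible at 4 mm. Melt those down, take them back through xylene to fresh absolute ethanol, then clear and infiltrate again.

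Next time, trim to 2 to 3 mm and allow about two hours in total in each of absolute ethanol, xylene and wax, keeping the wax near 60 °C. For blocks that still chatter, try 5 µm, but use one thickness across diets if you're measuring vacuolation.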